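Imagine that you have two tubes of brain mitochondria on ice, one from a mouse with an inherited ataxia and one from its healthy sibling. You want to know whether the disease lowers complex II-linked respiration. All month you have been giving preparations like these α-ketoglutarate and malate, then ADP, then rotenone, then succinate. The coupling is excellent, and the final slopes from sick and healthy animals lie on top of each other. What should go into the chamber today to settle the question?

Begin with 10 mM glutamate and 2 mM malate, and keep α-ketoglutarate out of that chamber. This is the choice I most want you to remember.

You may object that rotenone shuts down complex I, so the early substrates no longer count. But aspartate aminotransferase is still working, reversibly turning glutamate and oxaloacetate into α-ketoglutarate and aspartate. Oxaloacetate is a powerful brake on succinate dehydrogenase. Glutamate draws it away, while α-ketoglutarate encourages it to form. That is probably why your usual mixture can lower the succinate rate by some forty percent or more and erase a gap of around twenty percent. Excellent coupling cannot tell you whether the brake is on.

Now finish the run. Add 2 mM ADP and 10 mM pyruvate, and read the complex I-linked rate. Give about 1.5 µM rotenone, then 10 mM succinate, and read the plateau, having titrated to show that your doses are enough. End with atractyloside for the non-phosphorylating rate.

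Our knowledge here rests on limited mouse brain work, so test the effect yourself. Give a second portion of every preparation the old mixture. Divide its succinate rate by the one obtained with glutamate and subtract the result from one. That is your suppression. Does the disease effect change with the background? The groups can be suppressed differently, so no single multiplier will repair this month's data. Report those as succinate-supported respiration with α-ketoglutarate, malate and rotenone, and say that inhibition might have concealed a difference.

Next, confirm your answer in another glutamate run, putting succinate in before rotenone. The groups may really be alike. If there is a selective deficit, expect unchanged complex I-linked and complex IV rates, and a higher ratio of complex I-linked to complex II-linked respiration. Look at absolute rates too, because respiratory control ratios stay level when both their terms fall. And before you blame the enzyme itself, assay it directly.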